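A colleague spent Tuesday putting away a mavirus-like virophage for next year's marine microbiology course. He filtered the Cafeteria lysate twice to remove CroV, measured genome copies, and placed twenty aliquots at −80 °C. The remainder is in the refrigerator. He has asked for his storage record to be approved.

Freezing aliquots is the natural first choice, but it reportedly destroys these particles' infectivity, which genome counts would not reveal. The evidence is slight, so he should test a thawed tube for multiplication with CroV. Meanwhile, he should add the refrigerated remainder, without CroV, to Cafeteria lacking inducible virophages, allow a week for integration, then clone and cryopreserve carriers. To obtain class material, he can induce thawed cells with CroV and amplify once at a virophage multiplicity no higher than 0.01. Approval should wait for a successful trial recovery.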